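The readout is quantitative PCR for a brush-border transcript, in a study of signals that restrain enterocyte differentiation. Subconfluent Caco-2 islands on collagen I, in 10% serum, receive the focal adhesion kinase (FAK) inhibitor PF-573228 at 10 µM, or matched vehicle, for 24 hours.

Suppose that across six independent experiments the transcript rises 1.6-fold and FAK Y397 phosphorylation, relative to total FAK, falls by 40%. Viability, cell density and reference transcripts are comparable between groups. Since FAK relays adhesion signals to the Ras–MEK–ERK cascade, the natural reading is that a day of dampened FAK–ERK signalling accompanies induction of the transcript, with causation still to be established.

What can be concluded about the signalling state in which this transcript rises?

Comparable viability, density and reference transcripts argue against cell loss, crowding or normalisation as explanations for the 1.6-fold rise. The phosphorylation result is normalised to total FAK, so it supports reduced autophosphorylation at the time of sampling, with about 60% of the control signal remaining.

Extending that result to ERK requires FAK to be a limiting input to ERK in these cultures. Collagen adhesion can supply such an input, but the cells are also in 10% serum, whose growth factors can activate Ras–MEK–ERK without FAK. Partial loss of one input therefore need not lower the output. ERK also restrains its own upstream activators, so an early fall can release that feedback and be followed by recovery or overshoot well within 24 hours. Even sustained FAK inhibition would not establish a day of reduced ERK activity.

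The treated cells may also differ from controls in more than FAK activity. A concentration of 10 µM is far above the nanomolar range that inhibits purified FAK, and effects on other kinases are a risk that matched vehicle does not control. Such effects could move ERK in either direction. The transcript cannot settle the matter, because treating its induction as evidence of low ERK would assume the relationship under study.

Reserving judgement on causation is thus insufficient, since even the association with dampened ERK has not been observed. Establishing it would require phospho-ERK relative to total ERK, against matched vehicle, at early, intermediate and 24-hour time points under the same conditions.

The supported conclusion is that the transcript rises in PF-573228-treated cells with partially reduced FAK Y397 phosphorylation at sampling. ERK activity remains undetermined and could be lower, unchanged or higher.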